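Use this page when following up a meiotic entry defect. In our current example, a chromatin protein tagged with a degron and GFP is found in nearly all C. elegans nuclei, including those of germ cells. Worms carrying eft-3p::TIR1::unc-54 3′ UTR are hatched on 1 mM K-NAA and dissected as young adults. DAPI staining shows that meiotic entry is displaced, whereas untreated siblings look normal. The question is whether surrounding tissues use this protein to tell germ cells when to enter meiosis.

Germ cells contain the target, and this supposedly somatic driver can strip it from them during long treatments. The phenotype alone therefore cannot locate its action. Reports are few and labs disagree, so check your own strain.

1. Image germline GFP for each driver at the experimental dose, duration and stage. This matters most, because unnoticed loss mimics somatic control. Find the gonad's central plane with an independent marker and average about three distal regions.

2. Calculate (test − background)/(reference − background) to obtain the fraction left. Take background from untagged driver-plus-marker worms and the reference from tagged worms without TIR1.

3. Repeat without auxin, since untreated siblings can be partly depleted.

4. Test sun-1p::TIR1, because reproducing the defect demonstrates a germline role. No defect, with depletion at least matching eft-3p, means germline loss is insufficient.

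5. Test lim-7p (sheath) and ges-1p (intestine). A defect with germline GFP preserved establishes non-autonomy, although other somatic cells may be affected.

6. Compare germline-restricted and whole-animal RNAi for confirmation independent of TIR1.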